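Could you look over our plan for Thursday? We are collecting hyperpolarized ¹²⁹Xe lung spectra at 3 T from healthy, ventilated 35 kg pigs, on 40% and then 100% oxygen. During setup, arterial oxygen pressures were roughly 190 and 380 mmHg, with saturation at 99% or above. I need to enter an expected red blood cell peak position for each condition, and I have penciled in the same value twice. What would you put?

Identical entries would miss a likely drop of about 2 ppm. Unlike the human peak, the pig red cell peak falls with oxygenation, apparently even after hemoglobin saturates. Predict it from arterial oxygen pressure: shift ≈ 208.8 − 0.01 × (PaO₂ − 180). Your pressures give 208.7 and 206.8 ppm. The membrane peak should remain near 197 ppm, so check that the gap narrows. These estimates have little data behind them, so draw arterial blood before every scan, return to 40% at the end, and regress your shifts on measured pressure.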